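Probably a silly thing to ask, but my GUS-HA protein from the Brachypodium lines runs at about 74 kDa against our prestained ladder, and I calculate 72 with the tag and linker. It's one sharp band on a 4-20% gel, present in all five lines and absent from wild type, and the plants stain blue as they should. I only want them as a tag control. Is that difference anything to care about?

No, that is a match. A 2 kDa difference is about 3%, and SDS-PAGE sizes are commonly out by 5 to 10%, especially against a prestained ladder, whose dyes alter migration. One sharp band in all five lines, nothing in wild type and blue staining together show that you have intact, active GUS-HA.

Go ahead and use them. For the tag control, pick the line whose HA signal is closest to, or a little above, that of your experimental protein on the same blot.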